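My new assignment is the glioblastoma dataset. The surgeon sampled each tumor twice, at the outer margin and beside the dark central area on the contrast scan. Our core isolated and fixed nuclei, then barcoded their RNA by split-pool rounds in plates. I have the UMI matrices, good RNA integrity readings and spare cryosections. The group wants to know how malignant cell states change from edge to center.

That dark center is probably necrotic, which matters for filtering. Cells dying there may yield nuclear profiles loaded with mitochondrial transcripts. The cause lies in the tissue, so using plates instead of droplets does not remove it. If I cut at 5%, I could strip the inner samples and make them look deceptively like the margins.

I will therefore set the limit near 50%, calculated as 100 × mitochondrial UMIs / total UMIs, once background RNA, doublets and low-count barcodes are handled. That number is only a precedent, so I need a table of losses at 5%, 10% and 20% for every sample.

Then come SCTransform, with mitochondrial percentage regressed out, and clustering. Any persistent high-mitochondrial group gets its own label and subclustering. Do its members have clear lineages, proliferation markers or tumor copy number changes?

Good RNA argues against degradation, but I want evidence independent of isolation, so I will request cleaved caspase-3 staining on the cryosections. Supported populations stay, while low-complexity clusters without an identity go. Finally, I will run the regional comparison with and without that group.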